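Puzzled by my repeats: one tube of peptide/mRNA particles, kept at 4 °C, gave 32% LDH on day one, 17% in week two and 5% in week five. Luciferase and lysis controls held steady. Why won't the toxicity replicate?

Most likely the particles changed in the fridge, so you have measured a storage time course from one preparation. Amphipathic peptide/mRNA particles can become gentler over weeks at 4 °C while still expressing well. Steady lysis controls argue against a failing LDH assay.

1. Free peptide probably causes much of the damage and may be lost to the tube wall or absorbed into maturing particles, though the mechanism is uncertain. Keep the tube type and the interval between mixing and dosing fixed.
2. Particles may be aggregating and settling, lowering the dose you pipette, though steady luciferase argues against this. Check by DLS, where modest growth is expected, and resuspend gently before sampling.
3. The cells may have differed in density or passage, though that is less likely to give a steady decline. Standardise both, along with serum.

The quickest test is to put fresh particles and the old tube on the same plate at three doses, with untreated, peptide-only and lysis controls, reading both LDH and luciferase. If fresh particles return to about 30% while the old stay low, storage is responsible. If both are low, check the cells and your peptide stock.

For true repeats, make independent batches from frozen aliquots and use each at the same age. If the old particles express well enough, mix batches about five weeks ahead and store them at 4 °C to keep the lower toxicity. If you prefer fresh, dose after a fixed 20 to 30 minutes and try lower doses or peptide ratios, since steady luciferase suggests you could lose much of the toxicity without losing delivery, provided that the signal isn't saturated.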